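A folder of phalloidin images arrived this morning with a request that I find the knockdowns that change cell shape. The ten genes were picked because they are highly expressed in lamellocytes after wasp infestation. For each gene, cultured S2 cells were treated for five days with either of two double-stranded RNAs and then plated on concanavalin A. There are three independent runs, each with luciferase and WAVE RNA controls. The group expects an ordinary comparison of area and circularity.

The origin of the gene list makes me check which cells were actually silenced. In lamellocytes developing inside a larva, a late or weak driver can leave protein behind, and WAVE loss does not visibly alter shape. For that experiment I would want Tep4-Gal4 and an frl, Rac2 or Cdc42 control.

These images, however, show S2 cells given RNA directly. No driver is involved, and five days is a normal treatment time. S2 cells also depend on WAVE to build their broad lamellipodia on concanavalin A, so the positive control suits the assay. I can do the analysis as requested.

I will segment isolated cells with the treatment labels hidden, record area and calculate circularity as 4π × area / perimeter². After confirming that WAVE knockdown gives the expected spiky cells, I will compare each treatment with luciferase within its run, treating runs as replicates. I will report genes for which both RNAs agree, and describe negatives as provisional until depletion is confirmed. My conclusions will apply to S2 cell spreading.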